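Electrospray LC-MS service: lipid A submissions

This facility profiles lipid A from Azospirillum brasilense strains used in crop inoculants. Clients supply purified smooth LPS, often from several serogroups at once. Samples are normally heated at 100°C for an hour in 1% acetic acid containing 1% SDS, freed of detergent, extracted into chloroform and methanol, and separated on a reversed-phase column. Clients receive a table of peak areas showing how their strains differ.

Complete these steps for any strain that is new to the facility.

1. Hold back most of the submission and allow two extra days. A recipe that suits several strains can leave another largely uncleaved, although the frequency of this is unknown.
2. Digest a test portion next to a dependable control strain, and assess it by SDS-PAGE with silver staining before extraction. Intact LPS is mostly discarded during cleanup, so even a sensitive electrospray instrument cannot reveal what was missed.
3. Load digested and undigested material equally, and add a 1:10 dilution of the latter. Pass the strain if its leftover ladder is paler than the dilution, which corresponds to about nine-tenths cleavage or more.
4. For a failing strain, double the acid and SDS, and double them again if required. Follow each strength hourly at 100°C, since it may take 4% of both for around four hours.
5. Prepare the bulk with the weakest, shortest treatment that removes the ladder, because overtreatment removes phosphate and acyl chains. Wash thoroughly, as SDS suppresses ionization.
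6. Whenever conditions were raised, request a separately made LPS batch and heat it in 1 M acetic acid at 100°C for 1.5 to 4 hours. Agreement between the profiles supports the result, though it cannot exclude damage common to both.
7. List the treatment beside each strain's peak areas, so that clients can judge the comparison.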